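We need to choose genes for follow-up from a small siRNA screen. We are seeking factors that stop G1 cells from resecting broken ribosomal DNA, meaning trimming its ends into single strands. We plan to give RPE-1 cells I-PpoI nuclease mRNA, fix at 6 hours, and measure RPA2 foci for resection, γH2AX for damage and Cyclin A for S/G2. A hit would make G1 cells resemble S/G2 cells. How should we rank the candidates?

Rank them on plates fixed at 2 hours. In RPE-1 cells given I-PpoI mRNA, resection is then still mostly confined to S/G2, whereas by about 4 hours it starts in G1 without any knockdown. At 6 hours, your controls could already resemble hits.

First fix control wells from one transfection at both times. Count RPA foci in and around nucleoli per γH2AX-positive cell, split by Cyclin A, and subtract each group's background measured with inactive nuclease. Then rank knockdowns by their 2-hour increase in G1 foci over control siRNA, keeping late G1 signal in a separate column.

The screener asks, "How much can we trust 2 hours, and what if our controls don't separate?"

You can rely on it for this line and this mRNA, although another delivery method would need its own time course. If either group lacks damage or neither has RPA, improve transfection or wait slightly longer. If both are equally positive, try 1 hour. Screen once the controls separate, and advance hits whose extra foci fall when the resection factor CtIP is depleted.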